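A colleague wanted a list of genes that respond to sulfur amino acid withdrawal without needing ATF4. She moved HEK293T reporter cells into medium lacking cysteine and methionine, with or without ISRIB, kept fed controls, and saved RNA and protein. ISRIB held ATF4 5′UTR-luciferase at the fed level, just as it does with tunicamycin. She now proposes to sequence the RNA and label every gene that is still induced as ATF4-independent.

**Review:** Those genes could still be driven by ATF4. In this medium, ISRIB can silence the weakly induced reporter while removing only part of the endogenous protein, however well the two agree with tunicamycin. Before classifying anything, she should blot the saved protein for ATF4 and compute (starved − starved with ISRIB)/(starved − fed) from the normalized bands. If that fraction falls clearly short of one, induced ATF4 remains. She should then call the genes "still induced with ISRIB" and test their independence by depleting ATF4 directly.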